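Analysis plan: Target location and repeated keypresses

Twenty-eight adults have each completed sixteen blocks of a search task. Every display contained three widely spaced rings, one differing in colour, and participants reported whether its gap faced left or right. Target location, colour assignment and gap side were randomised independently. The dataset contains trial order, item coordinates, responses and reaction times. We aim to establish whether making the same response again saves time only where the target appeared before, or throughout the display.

We will assess position specificity across eight lags and compare a distance-graded model with both all-or-none alternatives. The preceding trial alone is insufficient, because its benefit can be entirely local while older responses help elsewhere.

1. Before exclusions, we will code lags k = 1 to 8 within blocks. R_k will equal +0.5 for a response match and −0.5 otherwise, and C_k will code colour identically. P_k will indicate whether the current target's location then contained a target, a distractor or nothing. The distance between targets will be d_k.

2. A mixed regression will predict reaction time from R_k, P_k, their interaction and C_k at all lags simultaneously, with effects varying by participant. We will plot switch-minus-repeat benefits and confidence intervals by lag and position category.

3. We will test the different-position benefit at lag one, its average over lags 2–5, and their difference. We define a meaningful benefit as 5 ms, and will conclude strict specificity only if the upper confidence limits of both benefits fall below that.

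4. We will replace the response terms with H = Σ R_k × λ^(k−1) × g(d_k), where retention λ lies between zero and one. Complete transfer sets g = 1. Strict specificity sets g = 1 at zero distance and 0 elsewhere. Graded transfer sets g = exp(−d/σ). We will estimate λ and, where applicable, σ by maximum likelihood per participant, and compare AIC.

5. We will evaluate predictions on held-out blocks, where the advantage over a no-history model may shrink substantially, perhaps by half. We will also overlay predicted and observed lag profiles, since the best-ranked model may predict too much transfer early and too little later.

Delayed transfer has limited support and no settled mechanism, so we will estimate its size without presuming that it occurs.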